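A mouse embryo unable to make kidneys can grow them from rat stem cells, provided that roughly a third of its cells are rat. But such embryos die well before birth, probably of heart defects. Examine only newborns, and you would declare the rescue impossible.

The general difficulty is that an event can be over before we start looking, and then it resembles an event that never happened. Keep that in mind as we turn to fish.

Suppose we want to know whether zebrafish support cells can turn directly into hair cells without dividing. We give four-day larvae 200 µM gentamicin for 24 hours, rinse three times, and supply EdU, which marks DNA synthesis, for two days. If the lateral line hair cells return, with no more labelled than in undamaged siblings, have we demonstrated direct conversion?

Ask when our looking began. Washout is our equivalent of birth, and the dividing precursors are our rescued embryos. Proliferation is known to peak some 12 to 21 hours after acute injury, which would put it inside the drug treatment. Many precursors have probably replicated their DNA already, and their unlabelled daughters would pass for converted cells.

There is one useful difference. The embryos are lost, whereas our new hair cells are there and merely lack a mark. So we can keep the collection date and move the label.

After a day of gentamicin, EdU begun at washout can miss the regenerative increase entirely, and our result would not establish conversion. Put 500 µM EdU in with the drug, give controls EdU alone, and chase both in plain medium for 48 hours. If division contributes, the damaged larvae should then show extra labelled hair cells.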